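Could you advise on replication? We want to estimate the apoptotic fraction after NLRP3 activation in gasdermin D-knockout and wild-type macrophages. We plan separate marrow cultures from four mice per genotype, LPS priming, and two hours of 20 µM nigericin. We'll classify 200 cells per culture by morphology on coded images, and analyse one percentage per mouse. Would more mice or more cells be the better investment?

Most reviewers would ask about pseudoreplication, but one value per mouse takes care of that.

I'm more concerned that your stimulus may act directly on the property you count. That creates a bias which every replicate repeats. In emulsion droplets, for instance, curcumin dims the tracer DiD, nobody knows why, and no number of extra wells would stop that from resembling reduced uptake.

Your tracer is morphology. Nigericin can give knockout macrophages a swollen, necrotic appearance although their apoptotic caspases are active, probably because of its own osmotic action. You could obtain a precise but much too low apoptotic fraction, and miss the difference between genotypes. Groups don't all agree on this, so run both nigericin and ATP on one preparation first.

For the morphology experiment, I'd use 5 mM ATP, with an NLRP3-inhibited control and transient blebs excluded. Add a caspase-3/7 substrate and 0.1 µg/mL propidium iodide two hours ahead, and take frames every few minutes. Don't simply count substrate-positive cells, because pyroptotic ones qualify too. Subtract each cell's substrate onset from its propidium iodide onset, and call it apoptotic if it shrinks and fragments with a lag clearly beyond the wild-type spread. Then use the mouse-to-mouse variation in that fraction to decide how many animals you need.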